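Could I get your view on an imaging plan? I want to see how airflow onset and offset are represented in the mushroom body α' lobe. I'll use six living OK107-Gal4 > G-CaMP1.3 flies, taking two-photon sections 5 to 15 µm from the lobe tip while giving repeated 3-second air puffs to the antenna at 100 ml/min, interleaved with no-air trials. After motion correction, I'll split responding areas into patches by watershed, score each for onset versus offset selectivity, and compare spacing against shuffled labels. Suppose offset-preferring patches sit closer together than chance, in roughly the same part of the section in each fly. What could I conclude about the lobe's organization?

The first thing I notice is that OK107 labels Kenyon cells broadly, and their axons are finer than your optical resolution, so each watershed patch will be a piece of neuropil pooling many fibres. Watershed can also cut one responding area into several neighbours with the same preference, which would beat a label shuffle rather easily. Could that create your result? It could exaggerate significance within one section, but it wouldn't put the offset responses in the same part of the lobe in six separate animals. That repeatability is your strongest evidence, and I'd present it with the fly as the unit of replication.

So I think you could conclude that this level of the α' lobe is functionally organized in space, with airflow offset preferentially represented in a subregion that is roughly stereotyped between flies. I'd show the six selectivity maps aligned to the lobe outline, alongside the air and no-air traces. I'd word it as a regional map of population calcium responses, 5 to 15 µm from the tip, for your 100 ml/min stimulus.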